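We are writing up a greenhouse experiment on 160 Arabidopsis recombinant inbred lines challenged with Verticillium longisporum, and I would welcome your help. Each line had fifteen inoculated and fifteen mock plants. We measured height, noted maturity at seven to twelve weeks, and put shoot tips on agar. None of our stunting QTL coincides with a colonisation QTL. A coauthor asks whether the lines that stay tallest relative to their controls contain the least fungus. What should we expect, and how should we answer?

Most people would first consult the QTL map and answer that the traits are unrelated. That misses their shared connection with development time, which varies by five weeks in your lines. Slow lines can suffer more stunting while being less colonised, so I would provisionally expect your healthiest-looking lines to contain somewhat more fungus, with a correlation near +0.3.

1. Use mock plants for days to maturity, D. Disease brings maturity forward unevenly, especially in slow lines.

2. Express height as H, the inoculated mean divided by the mock mean, to compensate for naturally short lines.

3. Confirm that the percentage of positive tips, C, comes from plants at the same stage, because the fungus enters shoots around flowering. Plating is better for detecting light colonisation, while quantitative PCR better distinguishes heavy loads.

4. Work out r(H,D) × r(C,D), and build your reply around it. It gives the correlation that development alone would produce. If later lines score lower on both H and C, the product is positive despite your separate QTL.

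5. Obtain the partial correlation from [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling whole lines for a confidence interval. If it falls close to zero, say that development could explain the trend, and avoid claiming causation.

6. Run another season with the same reference lines and analyse it on its own. Stunting ranks may change even when colonisation ranks hold.

7. Keep mapping and selecting the traits separately, and add a scan for D. Shared positions could reflect linked genes or one gene with several effects. Should the H peaks prove unrepeatable, exclude genetic dwarfs, map inoculated height, and verify that the peaks are missing from controls.

The evidence behind my forecast is limited. The trend may be weaker with fungal DNA, and Brassica crops can show the opposite direction, so let your own two developmental correlations guide the answer.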